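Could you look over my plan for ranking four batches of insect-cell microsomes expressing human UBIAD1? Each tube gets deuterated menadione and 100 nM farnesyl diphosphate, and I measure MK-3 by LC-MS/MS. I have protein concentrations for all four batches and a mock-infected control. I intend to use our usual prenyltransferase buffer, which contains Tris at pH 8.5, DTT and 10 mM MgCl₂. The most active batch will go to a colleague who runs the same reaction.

Run all four batches side by side at equal protein in your usual buffer, magnesium included. That supplement becomes a problem when microsomal UBIAD1 uses geranylgeranyl diphosphate, because MK-4 formation is greatest with none added. Your donor is farnesyl diphosphate, whose reaction, like that of geranyl diphosphate, is stimulated up to 30 mM. Your 10 mM is helping.

Prepare replicate 1 mL tubes containing 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 10 mM MgCl₂, 5 µg protein and 100 nM of each substrate. Incubate them for three hours at 37 °C, quench with ethanol, add internal standard and extract into hexane. Subtract the mock-infected background, then rank the batches by MK-3 formed per milligram per hour.

Labs do not all see the same magnesium response, so include one unsupplemented pair of tubes to confirm the benefit. Send the buffer recipe along with the best batch, and tell your colleague to revisit magnesium and pH if the donor or type of preparation ever changes.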